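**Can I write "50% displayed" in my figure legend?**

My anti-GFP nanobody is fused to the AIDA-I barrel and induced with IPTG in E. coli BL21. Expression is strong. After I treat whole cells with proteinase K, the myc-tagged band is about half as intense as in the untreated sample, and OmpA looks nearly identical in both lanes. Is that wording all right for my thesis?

**Best answer:** Not yet, because you could get that blot with no display. Nanobody fusions can damage the envelope enough for protease to destroy around half of a soluble periplasmic protein while largely sparing OmpA. Probe those same lysates for SurA, then divide treated by untreated signal for the fusion (F) and SurA (S). If they match within replicate scatter, write "exposure not demonstrated". If F is clearly lower, exposure is supported, and you should confirm it by immunofluorescence without permeabilization, including displayed and periplasmic controls. Until then, write "undetermined".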